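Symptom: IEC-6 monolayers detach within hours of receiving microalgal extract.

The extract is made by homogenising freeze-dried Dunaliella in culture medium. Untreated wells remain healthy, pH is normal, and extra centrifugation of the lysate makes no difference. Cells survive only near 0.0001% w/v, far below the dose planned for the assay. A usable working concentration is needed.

Remedy: Wash fresh powder before homogenising it. Dried-on material, possibly cultivation salts, dissolves into lysates and cannot be spun out. Suspend gently at 10% w/v in isotonic medium, pellet at minimal speed, remove the supernatant and repeat. Restore the volume, disrupt at 4°C and retitrate against unwashed extract. Tolerance may rise modestly or by orders of magnitude, so measure it for each powder and use half the new limit. Test saved washes for toxicity, and for protein and pigment, because loss of algal contents also makes extracts gentler.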